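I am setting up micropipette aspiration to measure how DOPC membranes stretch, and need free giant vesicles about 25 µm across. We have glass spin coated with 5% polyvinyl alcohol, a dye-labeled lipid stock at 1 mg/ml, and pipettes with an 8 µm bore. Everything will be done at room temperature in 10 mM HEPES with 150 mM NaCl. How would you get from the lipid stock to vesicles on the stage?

Your measurement takes objects one at a time, but they will be made side by side on a shared surface. In any such preparation, the right way to collect them depends on how they sit there. A jolt that frees loose individuals may bring tightly packed neighbors away in one piece.

With 150 mM NaCl, DOPC swells into large, crowded domes that remain attached to the polymer. The reason has not been established. Tapping the chamber, which works well in dilute buffer, would give you bunches, and you would struggle to find a vesicle whose shape was not constrained by its neighbors. Sonication is no rescue, since a few seconds leaves smaller vesicles with internal tubules and attached debris.

In saline, you should use little lipid and harvest by gentle pipetting. Spread 5 µl of your stock evenly over a circle 22 mm across, treating that amount as a first guess. Dry it under vacuum for at least two hours and swell it in 1 ml of buffer for about an hour. Without knocking the chamber, draw 200 µl gently in and out just above the surface. Use a cut tip to move the suspension into a chamber treated for five minutes with 3 mg/ml beta-casein, which stops vesicles bursting on the glass. Look for clean, single spheres of roughly 10–100 µm, and if you find bunches, spread less lipid next time.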